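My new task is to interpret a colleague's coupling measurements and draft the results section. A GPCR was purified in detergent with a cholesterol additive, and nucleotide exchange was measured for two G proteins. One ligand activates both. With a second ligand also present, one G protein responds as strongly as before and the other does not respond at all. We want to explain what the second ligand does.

My instinct is to write that it locks out one partner. Yet all I know is that the partner drops out in detergent. Micelles can produce a gap this specific, additive or not, so the surviving responses do not reassure me. Further replicates would carry the same uncertainty.

What I need most is the same preparation in lipid. I will ask for 12% bicelles of 2.8:1 DMPC:CHAPSO and rerun both G proteins with no ligand, either ligand, and the two together. The ligands should be saturating, and the temperature comfortably within the receptor's stable range. Each response gets a Dunnett comparison with the unliganded receptor in its own environment. Afterward I will check the combination in cells with full-length receptor.

A restored response means I describe an environment-dependent loss. One that stays missing in lipid and cells lets me argue for selectivity. The precedent for rescue is slim, so I will not dismiss the finding in advance. My draft will name the detergent, give the observation, and say that it needs a lipid test because the missing bilayer could explain it.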